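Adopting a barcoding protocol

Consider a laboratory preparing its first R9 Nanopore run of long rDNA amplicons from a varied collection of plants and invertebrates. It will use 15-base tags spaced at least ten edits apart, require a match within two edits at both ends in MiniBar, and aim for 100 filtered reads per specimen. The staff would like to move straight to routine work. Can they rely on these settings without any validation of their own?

Use the two-edit setting as planned, but check the depth on the first run. For this chemistry, tag design and demultiplexer, two edits is a dependable starting point. Consensus calling then outvotes most ordinary read errors, leaving about 0.2%. The depth needed is less predictable, since accuracy levels off anywhere from about 50 reads to several hundred or more.

First, require both tags and accept the loss of reads. Two edits assigns only about a third as many as four, and the unassigned pile will look wasteful. Recovering it at four edits, however, mixes taxa despite the tag spacing. Mean error in plants such as Peperomia rises roughly tenfold in a broad pool, probably because foreign reads spoil the consensus.

Second, retain reads with quality above 13 and, for these long amplicons, length above 3 kb. Withhold any specimen with fewer than 30, and keep 100 or more as the target.

Third, obtain independent reference sequences for a few well-covered specimens. Subsample their reads repeatedly at several depths, build a consensus from each subset, and plot error against depth. If the curve is still descending at 100 reads, increase the target.

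Fourth, test the threshold before moving to three edits, or before carrying it over to other chemistry, tags or demultiplexers, a pool of close relatives only, or a pipeline that removes foreign reads. Process one run at two, three and four edits. Measure the fraction of reads given to unused tag pairs or wrong taxa, compare equal-depth consensuses with the references, and stay below the setting where either misassignment or error jumps. Wrong taxa still abundant at two edits may be mites, fungi or food plants amplified with the specimen.

This laboratory should therefore begin at two edits, set its depth from the first run, and resequence whatever falls short.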